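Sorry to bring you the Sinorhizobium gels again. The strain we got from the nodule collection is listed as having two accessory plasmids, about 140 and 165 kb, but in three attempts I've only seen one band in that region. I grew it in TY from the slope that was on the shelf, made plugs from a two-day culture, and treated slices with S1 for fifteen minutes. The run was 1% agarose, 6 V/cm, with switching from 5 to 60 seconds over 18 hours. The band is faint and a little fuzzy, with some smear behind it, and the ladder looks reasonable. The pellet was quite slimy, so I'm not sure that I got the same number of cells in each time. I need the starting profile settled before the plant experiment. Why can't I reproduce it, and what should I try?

My best bet is that both plasmids are running as one band, blurred by slime and a broad ramp. Alternatively, the slope culture has lost one.

- Switch from 5 to 20 seconds over 22 hours at 6 V/cm and 14°C to separate them.
- Harvest at an OD600 around 0.6, wash with 0.1% sarkosyl and then 1 M NaCl to remove slime, and match cell densities.
- Overdigestion could explain the smear, so try 0, 0.1, 1 and 5 units of S1 per slice, stopping with cold EDTA.
- Run a frozen stock or fresh collection culture beside your slope culture.

Two bands only in the fresh stock means plasmid loss, so use that stock for the plants. If both still give one sharp band, long-read sequencing will settle whether the listing is right.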